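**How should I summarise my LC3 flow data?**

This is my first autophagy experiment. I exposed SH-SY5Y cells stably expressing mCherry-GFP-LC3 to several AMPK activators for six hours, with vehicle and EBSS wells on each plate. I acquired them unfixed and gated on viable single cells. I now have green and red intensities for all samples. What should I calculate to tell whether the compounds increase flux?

Your intensities come from two successive events. When the reporter reaches an acidic lysosome, GFP is quenched. Later, proteases destroy mCherry. By six hours the red loss can be almost as large as the green loss, so the customary GFP/mCherry ratio may barely move despite real flux. The essential thing is to measure the two losses individually.

1. Build a matching line with mCherry-GFP lacking LC3, and repeat every treatment in both lines. This captures brightness changes that have nothing to do with LC3 turnover.
2. Sample an EBSS time course and pick an early time when both colours have declined by more than replicate scatter. Labs report mixed results and reporter lines differ, so verify this in your cells. Keep them unfixed to preserve lysosomal acidity.
3. For each colour in each line, take F = treated intensity / vehicle intensity from that plate. Stick to either means or medians.
4. Remove the nonspecific part with R = F(LC3 cells) / F(cells without LC3).
5. Report 1 − R(GFP) as autolysosome formation and 1 − R(mCherry) as degradation. Values above zero indicate activation, and values below zero indicate inhibition.
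6. Put the scores on a scatter plot, with cutoffs based on vehicle variation from three or more independent experiments.
7. Identify candidates by green loss. Red loss alongside it supports complete flux, while its absence suggests slow or limiting degradation.
8. Titrate the candidates, because maximal formation need not bring any additional breakdown.

To trust a hit, you should see both losses largely prevented by bafilomycin A1 but not by a short proteasome block. Back it up with an LC3 western with and without bafilomycin. Check GFP-Rab7 turnover and LysoTracker in separate cells to choose doses that leave general endolysosomal function alone. Also try fed and starved conditions, each with its own controls, as a drug's effect can change direction.

If your red signal turns out to be steady under treatment, per-cell ratios are reasonable. They reduce expression noise, and separate scoring has not been shown to outperform them.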